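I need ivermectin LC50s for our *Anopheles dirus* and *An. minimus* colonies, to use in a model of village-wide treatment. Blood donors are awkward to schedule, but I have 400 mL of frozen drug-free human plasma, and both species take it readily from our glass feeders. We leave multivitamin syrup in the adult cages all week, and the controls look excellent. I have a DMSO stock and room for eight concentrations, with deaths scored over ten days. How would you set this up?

Most people would spike the plasma and take healthy controls as proof that it works. Yet at equal ivermectin concentrations, plasma kills fewer *An. dirus* and more *An. minimus* than whole blood does. Drug-free cups cannot show this, and the reversal is unexplained, so one correction cannot serve both colonies. Your week of vitamins could also raise the *An. dirus* LC50 by roughly two-thirds.

1. Book donors and use fresh whole blood if you possibly can. Do not freeze it, because few females will feed.
2. If you must use the plasma, add fresh, compatible red cells to a hematocrit of 0.45. For drug already in the plasma, meal concentration is plasma concentration × 0.55. Equivalence is not established, so compare this mixture with fresh blood at matched, partly lethal concentrations in each species.
3. Offer 5% multivitamin syrup with 5% sucrose for only 48 hours after emergence, then 10% sucrose, changing the cotton daily. This appears to improve control survival while avoiding most of the LC50 inflation. Initially, keep part of the same cohort on sucrose alone.
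4. Give only water for 16–20 hours before feeding at 5–7 days old.
5. Dilute your stock in human AB-positive plasma in amber glass, then add one part to 99 parts blood. Saline dilutions in plastic can lose much of the drug.
6. Pilot a range spanning each species' response, and then run your series with vehicle controls. Hold engorged females on 10% sucrose for the ten days.
7. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h) for each species, where C is meal concentration, b is estimated baseline mortality and h is the slope.

The survival benefit is uncertain, and the evidence is limited to spiked meals, one syrup and one colony per species. Use your sucrose-only group to confirm that brief vitamins keep b low without materially moving the LC50.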